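USER II readily cuts free hairpin adapter in ligation buffer, yet leaves most adapter uncut in a completed sequencing ligation. Purifying the product restores cutting, so an unidentified carryover is probably responsible. The clean control says little about the real mixture.

Glutathione disulfide assays have a similar trap. Blood samples extracted with ethyl acetate read low beside unextracted standards, probably because solvent reaches the measuring enzyme. In both, the reference escapes a handicap that the sample bears.

I should apply this to my next job.

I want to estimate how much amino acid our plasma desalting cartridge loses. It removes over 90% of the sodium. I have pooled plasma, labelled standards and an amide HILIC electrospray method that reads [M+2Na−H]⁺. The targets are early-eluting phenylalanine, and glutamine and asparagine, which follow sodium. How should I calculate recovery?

Dividing treated by untreated areas would also compare unequally handicapped liquids. Here the untreated extract carries the interferent, sodium, so improved ionisation could conceal cartridge losses. Sodium also makes my ion, which allows errors in the other direction.

Desalting can increase this adduct for polar amino acids eluting after sodium, probably because lifting suppression outweighs the lost sodium. It decreases only for the earliest, least polar ones. Glutamine might thus appear over 100% recovered, and phenylalanine falsely lost. I'll add equal amounts of labelled standards before the cartridge in one set, and to the pooled cartridge fractions in another. Both sets will then be desalted when sprayed, and their area ratio, within the linear range, should give recovery.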